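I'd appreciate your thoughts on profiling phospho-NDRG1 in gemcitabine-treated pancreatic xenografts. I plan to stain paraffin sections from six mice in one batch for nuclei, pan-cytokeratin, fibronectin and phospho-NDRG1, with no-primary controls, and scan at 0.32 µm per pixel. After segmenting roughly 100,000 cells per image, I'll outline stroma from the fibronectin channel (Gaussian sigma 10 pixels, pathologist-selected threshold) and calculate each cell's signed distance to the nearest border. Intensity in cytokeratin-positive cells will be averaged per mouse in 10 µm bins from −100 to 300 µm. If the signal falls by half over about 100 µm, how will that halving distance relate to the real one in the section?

The signal begins as a phosphorylated epitope, some of which is lost before fixation or remains masked after retrieval. Uniform loss changes the height of the profile without changing its halving distance. Uneven fixation could matter, but it mainly follows depth from the specimen surface over millimetres. It would have to track the many internal stromal borders to create or substantially reshape a 100 µm gradient, which is unlikely.

Staining and scanning then add background, which can lengthen the apparent halving distance. For an exponential decline, an unsubtracted background equal to a tenth of the starting specific signal would lengthen it by roughly 15%. The no-primary controls provide an estimate for subtraction, and a large error would require a substantial remaining floor, which should be evident in the distant bins.

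Finally, each cell's intensity is assigned a position. The Gaussian sigma is 10 × 0.32, or 3.2 µm, and it smooths only the fibronectin mask. Neither this nor cell-sized averaging and 10 µm bins can appreciably stretch a 100 µm decline. A modest threshold change moves a clear border by a few micrometres, mostly shifting the curve sideways, while cytokeratin selection keeps stromal cells from diluting the averages. Stroma above or below the section is missed, but that affects three-dimensional distances rather than the in-section distance requested.

The measured halving distance should therefore closely match the real one in the section, at about 100 µm, with a rough uncertainty of one or two bins. It should be read from each mouse's background-subtracted profile on the tumour side of the border.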